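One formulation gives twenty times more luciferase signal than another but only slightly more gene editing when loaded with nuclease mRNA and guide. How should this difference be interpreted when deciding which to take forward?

If the goal is editing, choose on editing at a tolerated dose, and treat the two formulations as roughly tied until you have a dose response. Luciferase measures total protein output, whereas editing counts altered alleles and stops rising once a cell's targets are modified.

There are four main explanations, in the order I would check them:

1. Editing is near saturation. This is especially likely if both values are high, and lowering the dose should reveal any real potency advantage.
2. The brighter formulation delivers more RNA to the same fraction of cells. GFP mRNA and flow cytometry will separate percentage positive from brightness. If coverage is limiting, favor the formulation that reaches more cells.
3. The guide is limiting. It may be poorly packaged or degrade before the nuclease is made. Use a chemically stabilized, validated guide and compare mRNA to guide mass ratios of 2:1, 1:1 and 1:2.
4. The advantage does not transfer to the larger cargo. Cas9 mRNA is more than twice the length of firefly luciferase mRNA, so check encapsulation and nuclease expression with the actual payload, and reoptimize the carrier ratio if needed.

The quickest deciding experiment is a five-point, threefold dilution series of both formulations, starting at the current dose and using the real editing cargo in the intended cells. Measure viable cell number and editing by amplicon sequencing at about 72 hours, include untreated cells, and repeat with independently prepared batches.

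If the brighter formulation uses a lipid-modified polycation at a low polymer to RNA ratio, measure particle size too. Such complexes can aggregate despite good encapsulation and charge, raising both signal and toxicity, probably by settling onto adherent cells. That gain may not carry over to suspension cultures or animals.

If the brighter formulation is well dispersed and maintains editing at a much lower dose, take it forward, since it saves RNA and may reduce toxicity. If the curves overlap, decide on tolerability, reproducibility, stability and cost. If both plateau at a low level, try a proven guide at another locus or an electroporation control before blaming delivery.

For an in vivo program, compare editing in the target cell type before dropping either, because a bright organ signal can come from the wrong cells.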